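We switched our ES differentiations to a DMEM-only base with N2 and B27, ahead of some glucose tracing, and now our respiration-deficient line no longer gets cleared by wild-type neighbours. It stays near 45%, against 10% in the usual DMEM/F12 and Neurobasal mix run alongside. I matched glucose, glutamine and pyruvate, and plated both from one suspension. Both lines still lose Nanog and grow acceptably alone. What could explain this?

My best bet is missing proline. Standard DMEM lacks proline, alanine, asparagine, aspartate and glutamate, all of which your usual mix supplies. Respiration-deficient ES cells rely on the integrated stress response to survive, and wild-type neighbours appear to increase their proline uptake, which represses its effector ATF4 and kills them. Without proline, that protection can stay on while differentiation proceeds. This may not hold in every lab, so test it by adding proline back. Losing the other four could also limit the wild type's advantage.

Next is density, so compare absolute counts between media. Crowding can also protect mutants, probably by depleting proline, though results on density are mixed. Less likely are the other missing ingredients, including vitamin B12, hypoxanthine, thymidine and trace metals. Check bicarbonate too, because DMEM with 3.7 g/l runs alkaline at 5% CO2. Nanog loss argues against a failure to leave pluripotency, although a delay remains possible.

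I'd run one plate with the usual mix, DMEM alone, DMEM with 1x non-essential amino acids, DMEM with 200 µM proline, DMEM with the other four at 100 µM each, and DMEM with proline at half the density. Avoid excess proline, since an extra 0.5 mM on top of normal levels can kill even wild-type cells. Include monocultures, feed daily and count both populations at your normal endpoint. Save day-two or day-three cells for cleaved caspase-3 and for Trib3 and Chac1 qPCR on sorted mutants.

If proline restores clearance and those transcripts fall, that supports the protective stress response idea. If only the other four work, add them back singly. If proline works only at the lower density, seed fewer cells. Should nothing work, match the bicarbonate, then restore the remaining ingredients in groups.

For the tracing, you can keep whichever supplement works, bearing in mind that unlabelled proline, alanine, aspartate and glutamate will dilute labelling in those pools. The safest fallback is glucose-free DMEM/F12 and glucose-free Neurobasal-A with labelled glucose added, after matching pyruvate and checking that clearance returns. Some N2 and B27 formulations contain sugars, so check yours before calculating enrichment.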